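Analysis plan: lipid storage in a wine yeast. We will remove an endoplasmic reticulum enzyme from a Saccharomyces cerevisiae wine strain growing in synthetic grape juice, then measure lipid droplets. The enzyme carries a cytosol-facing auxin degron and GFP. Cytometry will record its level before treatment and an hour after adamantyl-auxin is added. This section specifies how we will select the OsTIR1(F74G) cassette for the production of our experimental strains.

The customary choice is maximal receptor expression from TDH3, but surplus receptor can increase untreated degradation while leaving more enzyme after treatment. Our default will therefore be the moderate ADH1 promoter, which normally supplies enough. Because the evidence covers only a few proteins in laboratory yeast, we will also test the weak RNR1 promoter in juice. After subtracting untagged background, we will compare untreated signal with a tagged, receptor-free control, and treated signal with untreated signal. We will keep the promoter that leaves least enzyme at one hour with acceptable untreated loss.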